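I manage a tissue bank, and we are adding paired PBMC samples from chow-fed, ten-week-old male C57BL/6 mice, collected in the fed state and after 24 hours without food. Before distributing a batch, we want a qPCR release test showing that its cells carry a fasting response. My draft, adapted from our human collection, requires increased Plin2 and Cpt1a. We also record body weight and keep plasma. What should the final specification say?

Change the genes first, because your draft could reject good batches. PPARα targets suit your human collection, but after a 24-hour fast, mouse PBMCs have less Plin2 and no clear increase in Cpt1a or Slc25a20. Specify repression of the insulin-responsive SREBP-1 pathway as follows.

1. Require Srebf1, Insig1 and Scd1 to decrease across the batch. Individual mice with low starting expression may fall less.
2. Collect fed samples two hours after lights-on, and fasted samples at that hour about a week later. A partly fasted baseline could conceal the decrease.
3. Subtract mean reference Ct from target Ct to obtain ΔCt, then fed from fasted ΔCt to obtain ΔΔCt. Expect 2^(−ΔΔCt) below one.
4. Document lower glucose and insulin, blood β-hydroxybutyrate near 1 mM and roughly 13% weight loss.

Release batches that meet these criteria even when Cpt1a is flat. Evidence for the panel is limited and findings elsewhere are mixed, so pilot it in your colony, confirming direction and adequate fed expression, before writing numerical cutoffs.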